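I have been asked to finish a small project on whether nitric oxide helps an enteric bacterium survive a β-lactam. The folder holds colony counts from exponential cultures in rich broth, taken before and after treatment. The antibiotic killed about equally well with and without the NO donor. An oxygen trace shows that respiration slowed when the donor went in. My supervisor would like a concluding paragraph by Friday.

I can't write "no protection" yet. Killing seems to depend on proton motive force, and broth-fed cells may maintain it by fermentation or other electron acceptors while NO blocks their oxidases. The oxygen trace can't tell me whether it fell.

My priority is to repeat the same dose in minimal salts with 0.4% glucose, alongside broth, at matched density and aeration. Each needs untreated, donor, drug and combined flasks. I'll record growth, check that the drug kills well, and take protection as log10(combined survival / drug-only survival), where survival is final over initial CFU.

I also want about 50 µM CCCP, with and without drug, to show that protection is detectable. Neither this uncoupler nor the donor should kill alone. After 15 minutes of NO, I'll read 1 µM DiSC3(5) against untreated and depolarized references from each medium. Brighter means more depolarized.

Greater depolarization and protection in glucose would mean medium-dependent tolerance, though growth arrest could contribute. If only CCCP works, I'll examine dose, donor decay and detoxification. Either way, my paragraph names the medium.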